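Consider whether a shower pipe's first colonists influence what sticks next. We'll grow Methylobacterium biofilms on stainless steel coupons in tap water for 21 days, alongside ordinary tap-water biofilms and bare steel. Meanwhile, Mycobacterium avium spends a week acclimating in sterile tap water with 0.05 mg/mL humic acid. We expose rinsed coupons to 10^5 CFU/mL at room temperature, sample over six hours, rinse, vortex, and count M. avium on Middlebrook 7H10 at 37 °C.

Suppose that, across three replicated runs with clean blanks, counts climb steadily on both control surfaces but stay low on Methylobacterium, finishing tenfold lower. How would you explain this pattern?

We would first read this as Methylobacterium making the surface harder for M. avium to stick to. Since we count only recovered, living cells, could they have attached normally and then died or resisted removal? Either would have to hide about nine in ten cells relative to the controls. Such killing within six hours in tap water is unlikely for so hardy an organism. Vortex recovery can vary, but a tenfold penalty is a stretch when both steel and ordinary biofilm give up steadily increasing numbers. We therefore keep the first explanation: established Methylobacterium biofilm reduces early M. avium attachment in a way that ordinary tap-water biofilm does not.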